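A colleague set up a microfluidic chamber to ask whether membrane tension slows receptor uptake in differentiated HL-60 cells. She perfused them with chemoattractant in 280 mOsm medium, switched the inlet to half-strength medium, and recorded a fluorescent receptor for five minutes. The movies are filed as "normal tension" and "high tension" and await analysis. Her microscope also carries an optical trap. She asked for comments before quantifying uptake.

The "high tension" label needs evidence. Stimulated HL-60 cells can compensate for a drop to 140 mOsm, staying polarized with no detectable change in tether force. Delivering the medium by pump gives no reason to assume otherwise. If uptake looks the same in both sets of movies, she may simply have compared two similar tensions. A clear rise, with loss of polarity, is more likely around 70 mOsm.

She should find an effective dose as follows.

1. Prepare reservoirs at 140, 105 and 70 mOsm, plus an undiluted flow control. For medium volume V and target C, add V(280/C − 1) of water. Match the chemoattractant concentration in all of them.
2. Watch the cells after each switch. Surviving leading edges suggest that they are still compensating.
3. Using a concanavalin A-coated bead, draw a tether about 10 µm long and hold it still. Read the force with flow paused, in the same cell before and about five minutes after switching. Confirm that the trap is calibrated beyond 60 pN.
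4. Discard multiple tethers and any held beyond 15 seconds, since actin grows into them.
5. Calculate apparent tension from force F as F²/(8π²B), assuming a fixed bending rigidity B of about 2.7 × 10⁻¹⁹ J.
6. Repeat the uptake movies at the weakest dilution that reliably increases force within cells.

At that dose, the WAVE2 complex should leave the membrane and Akt S473 phosphorylation should climb. Strong dilution also disturbs other processes, so she should confirm any uptake effect with a 40% radial substrate stretch, against cells plated on an already stretched substrate.

Her existing movies are not necessarily wasted. The evidence for compensation at 140 mOsm is sparse, differs among labs, and leaves room for small or brief increases. Paired measurements in her own chamber, including earlier time points, will show whether the label is justified.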